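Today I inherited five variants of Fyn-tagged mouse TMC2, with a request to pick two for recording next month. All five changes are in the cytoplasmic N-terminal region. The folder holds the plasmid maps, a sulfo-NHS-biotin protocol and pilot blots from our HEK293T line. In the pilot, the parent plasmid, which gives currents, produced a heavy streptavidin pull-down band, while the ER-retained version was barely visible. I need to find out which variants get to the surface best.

Can I read band strength as delivery? That fails when the reagent has no reachable lysines outside the cell, which is the suspected trouble with mouse TMC1. It could also fail if my substitutions covered or uncovered a labeling site.

But I have mouse TMC2, and the pilot answers the question for my exact parent construct: the surface form labels far above the retained form. My changes are all cytoplasmic, so they remove no outer lysines and give me no particular reason to expect altered exposure. I'll use the protocol in the folder.

I'll label intact cells on ice, quench, lyse and save some input before the pull-down. The parent and retained versions will go into every run, and I'll probe a cytosolic protein to catch leakage. With exposures in the linear range, I'll compare surface signal from equal amounts of lysate, and also calculate surface over total to separate trafficking from expression.

Then I'll average independent transfections and pass along the best two. The recordings will have to tell us how much current they carry.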